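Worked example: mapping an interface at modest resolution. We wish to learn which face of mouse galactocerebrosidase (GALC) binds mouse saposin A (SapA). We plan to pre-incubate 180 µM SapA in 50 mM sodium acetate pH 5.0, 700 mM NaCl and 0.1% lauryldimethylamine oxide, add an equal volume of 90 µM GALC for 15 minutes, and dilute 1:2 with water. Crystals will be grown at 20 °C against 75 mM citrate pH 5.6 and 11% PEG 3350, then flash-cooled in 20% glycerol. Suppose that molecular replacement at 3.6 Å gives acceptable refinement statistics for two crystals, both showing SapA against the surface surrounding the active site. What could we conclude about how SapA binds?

Your diffraction data report the average electron density of whatever packs into the lattice, so I would first ask whether SapA could appear there spuriously. Molecular replacement at 3.6 Å carries model bias, and the much larger GALC dominates the refinement statistics. However, helices are readily visible at this resolution. If SapA were absent, a map phased on GALC alone would show solvent or scattered detergent density, without connected helices. That is easy to check, and a wholly false placement is unlikely.

The more serious alternative is a packing contact, which two crystals of the same form would share. Yet an accidental contact has no particular reason to surround the active site, exactly where a lipid-presenting protein needs to sit. The acidic pH suits both lysosomal proteins, and the detergent plausibly stands in for lipid in opening SapA. Compare buried areas across all symmetry neighbours, expecting this contact to stand out.

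You could reasonably conclude that SapA binds the active-site face of GALC, consistent with direct delivery of lipid to the enzyme. The data support the overall orientation and approximate footprint, but not individual hydrogen bonds or the transfer mechanism. Interface mutations in a solution binding assay would test the specific contacts.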